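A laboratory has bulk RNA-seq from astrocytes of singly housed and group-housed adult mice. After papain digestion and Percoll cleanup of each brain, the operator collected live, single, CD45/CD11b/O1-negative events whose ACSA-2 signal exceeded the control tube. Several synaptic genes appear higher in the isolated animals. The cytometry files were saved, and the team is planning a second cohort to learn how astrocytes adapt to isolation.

Trace what each gate actually tests. A DNA-binding viability dye rejects events with accessible DNA, so debris without nuclei can pass. The singlet gate tests pulse shape. The exclusion antibodies recognise immune cells and oligodendrocytes. Neuronal and vascular material can thus reach the final gate, however few neurons survive.

That final gate accepted ACSA-2-intermediate events, which carry both kinds of RNA. Attached astrocyte membrane might explain their staining, but this is unproven. It follows that animals with more intermediate events can show more synaptic RNA without any change in their astrocytes.

This gives a test. Reopen each file, separate high from intermediate events with help from their distinct forward and side scatter, and calculate intermediate / (intermediate + high). Plot this fraction against housing condition and against Syt1, Tubb3, Pecam1 and Tie1 expression. If they move together, sort composition may explain the finding, and it needs independent validation.

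It also gives the remedy. In the second cohort, take only ACSA-2-high cells under identical criteria, accepting the possible loss of dim astrocytes, and verify that both marker sets are very low.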